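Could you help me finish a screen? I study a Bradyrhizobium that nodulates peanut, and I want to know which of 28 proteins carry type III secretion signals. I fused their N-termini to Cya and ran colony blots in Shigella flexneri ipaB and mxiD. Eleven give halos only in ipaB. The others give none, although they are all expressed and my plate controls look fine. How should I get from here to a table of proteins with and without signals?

Enter the eleven as signals, and test all the others in liquid culture before classifying them. An expressed fusion can be secreted without making a halo, even on a plate with good controls. In a list rich in real substrates, colonies might miss roughly a third of the signals. That estimate has limited support, and your retest will show whether it holds for Bradyrhizobium.

1. Grow each remaining fusion in both strains to exponential phase, alongside known secreted and non-secreted fusions.
2. Separate cells from medium, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both for Cya.
3. Reprobe for every construct. The cAMP receptor protein must stay in the pellet to exclude lysis, and IpaD must reach the ipaB supernatant to show that secretion works.
4. Calculate the secreted fraction as (S/c)/(S/c + P). S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. This matters because concentration can make a negligible share of an abundant fusion visible. There is no validated cutoff, so compare with your reference fusions.
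5. Enter "signal" for a clear share released only by ipaB. Enter "no signal" for an expressed fusion with no supernatant band, or just a trace despite very high expression. Use "unresolved" for failed expression, failed controls or release by mxiD. Give the supporting assay in each row.

For the remaining negatives, check start codons and orthologs in case you fused the wrong segment. A fusion can also present a real signal poorly, and prediction software misses too many signals to settle the matter.

Finally, include fusions from cytosolic Bradyrhizobium proteins to check for false positives. Your table will describe recognition by Shigella, so delivery into peanut cells needs its own evidence.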